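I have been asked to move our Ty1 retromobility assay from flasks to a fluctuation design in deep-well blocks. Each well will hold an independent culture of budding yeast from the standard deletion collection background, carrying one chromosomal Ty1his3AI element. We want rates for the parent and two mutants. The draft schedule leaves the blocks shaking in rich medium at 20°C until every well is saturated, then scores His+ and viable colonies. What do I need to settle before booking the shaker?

I need to change the harvest. With this reporter, early stationary cultures can give apparent rates roughly sixfold below mid-exponential ones, so I cannot treat His+ cells as a running total of events. Adding wells won't remove that effect. Reviving the blocks overnight at 30°C is no rescue, because that can lower the His+ fraction too. Earlier sampling gives higher values, though nobody has established that they are nearer the true insertion rate. I will seed the wells equally, take each strain in mid-exponential phase after similar doublings, and plate immediately.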